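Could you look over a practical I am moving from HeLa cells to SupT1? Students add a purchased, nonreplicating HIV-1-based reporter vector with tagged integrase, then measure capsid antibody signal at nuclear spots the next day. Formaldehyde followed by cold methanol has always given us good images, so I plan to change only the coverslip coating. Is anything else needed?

Yes, add a PF74 pulse. Nuclear capsids wear a CPSF6 coat that blocks antibodies. Methanol or PF74 alone overcomes this in HeLa, whereas SupT1 requires the pair, so revalidate whenever you change cells. Give live cultures 15 µM for two hours, fix with the drug present, then apply ice-cold methanol for 10 minutes. Before class, find the briefest exposure that works and count spots per nucleus beside a DMSO control, because whether PF74 removes spots is disputed. Reserve drug-free slides for localization, capsid integrity and exposed DNA, all of which it can alter.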